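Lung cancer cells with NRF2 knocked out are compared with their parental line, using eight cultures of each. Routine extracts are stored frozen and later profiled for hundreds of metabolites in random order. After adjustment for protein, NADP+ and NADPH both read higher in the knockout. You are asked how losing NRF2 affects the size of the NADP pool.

1. Most people would sum the peaks and test the difference. Why is that insufficient?

Cofactor losses and ion suppression can differ by genotype, reversing the apparent change in every replicate.

2. What should precede any claim?

Check related metabolites for disagreement, then extract fresh cultures in cold acidic solvent, neutralizing after about three minutes. Quantify both forms that day by targeted LC-MS against fresh standards.

3. Which result should you report?

Report the new molar total per protein, noting any discrepancy, provided separate spikes show little conversion and recovery differences far below the effect.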